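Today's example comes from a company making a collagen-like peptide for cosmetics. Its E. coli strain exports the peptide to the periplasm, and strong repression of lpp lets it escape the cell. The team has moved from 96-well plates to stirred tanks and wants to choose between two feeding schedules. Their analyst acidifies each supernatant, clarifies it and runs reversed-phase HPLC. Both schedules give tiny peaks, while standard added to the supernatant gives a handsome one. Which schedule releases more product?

You cannot tell yet, and that handsome peak is the trap. It proves that free peptide survives the procedure. But these cells shed outer membrane vesicles, and product enclosed in them would probably leave with the acid pellet. You can lose almost everything that way, even with an assay that worked in plates.

So use detergent. Spin out only the cells, and heat the otherwise untreated supernatant in SDS sample buffer. Load several dilutions on a Tricine gel, along with known amounts of purified peptide and a preinduction sample to reveal host bands. Stain with Coomassie and read the intact band within the linear range. Divide its micrograms by the microliters of original supernatant loaded, and you have grams per liter. Compare the schedules on that figure.

When may you return to HPLC? You may do so once it matches the gel, within replicate error, on early, middle and late tank samples. The evidence for this problem is narrow, and enclosure is unproven, so that comparison also tells you whether your peptide is affected.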